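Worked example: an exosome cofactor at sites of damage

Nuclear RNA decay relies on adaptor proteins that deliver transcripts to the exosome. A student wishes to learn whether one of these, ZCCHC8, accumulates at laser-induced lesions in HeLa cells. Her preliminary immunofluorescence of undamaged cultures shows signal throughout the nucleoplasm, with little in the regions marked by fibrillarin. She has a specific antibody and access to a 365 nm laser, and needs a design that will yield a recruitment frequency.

The natural first choice is to sensitize the cells, irradiate them and stain, and here that choice is correct. It becomes unreliable when the target is concentrated in nucleoli. EXOSC10, for instance, has such bright nucleolar staining, and probably so small a free pool, that real stripes are easily overlooked. It is therefore dispersed beforehand with 40 nM actinomycin D for one hour, a dose chosen to inhibit RNA polymerase I while largely sparing polymerase II.

The student's preliminary images settle the matter. Fibrillarin marks nucleoli, and her protein lies outside them. Its association with the exosome is no reason to treat it like EXOSC10, and actinomycin D would introduce DNA intercalation and nucleolar stress without any expected gain. She proceeds in the standard way.

1. She seeds cells on glass-bottom dishes and incubates them overnight with 10 µM BrdU, which sensitizes DNA to the laser.
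2. She draws a track across each selected nucleus, holding the laser settings constant. One sensitized dish remains unirradiated to show background staining.
3. She fixes dishes at several intervals, such as 5, 15 and 30 minutes, because a single time could miss a brief response.
4. She co-stains for ZCCHC8 and γH2AX and images all samples with the same settings. Singly stained samples reveal any bleed-through between channels.
5. She identifies tracks in the γH2AX channel first, then examines each for ZCCHC8 enrichment, covering 20–30 cells per preparation in three independent experiments.
6. She calculates the recruitment frequency as 100 times the number of tracks containing both signals, divided by the number of γH2AX tracks.

The outcome can be read in the usual manner. Enrichment along the tracks supports recruitment. Its absence, where γH2AX tracks are distinct, means that recruitment was not detectable at the times and laser dose tested.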